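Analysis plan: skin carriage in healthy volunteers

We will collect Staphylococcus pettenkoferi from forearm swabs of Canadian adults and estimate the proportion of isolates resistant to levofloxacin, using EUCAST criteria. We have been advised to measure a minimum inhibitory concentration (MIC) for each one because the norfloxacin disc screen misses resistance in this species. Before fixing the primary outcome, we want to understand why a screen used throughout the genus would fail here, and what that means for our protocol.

The cause is unsettled, but the direction of the error is clear: levofloxacin-resistant S. pettenkoferi can pass the 17 mm screen, and each miss lowers a resistance estimate. This happens in European clinical isolates tested with Bio-Rad discs, and we will assume that our carriage isolates need the same precaution with any disc brand.

One possible explanation is the species' large zones, typically around 36 mm. A resistant isolate could lose considerable diameter, land in the low to mid 20s and still clear the genus-wide cutoff. Another is that norfloxacin poorly detects certain lower-level or mutation-specific resistance in any staphylococcus, since resistance builds stepwise through parC and gyrA mutations. In that case, zones might not always shrink noticeably. Direct MIC testing works under either explanation, so the protocol is as follows.

1. Confirm each identification by MALDI-TOF.
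2. Subculture twice on trypticase soy agar with 5% sheep blood at 37°C for 48 hours.
3. Prepare a 0.5 McFarland suspension in 0.9% NaCl.
4. Run levofloxacin broth microdilution on every isolate. Alongside it, run the norfloxacin disc test on Mueller-Hinton agar and record the actual diameter.
5. Classify MICs above 1 mg/L as resistant, and those above 0.001 up to 1 mg/L as susceptible at increased exposure.
6. Recheck isolates that pass the screen but are resistant by MIC with a levofloxacin gradient strip.

We expect the two tests to agree for most isolates. A passing zone well below the usual size is a warning, but diameter is not a validated way to select isolates for an MIC, so we will budget one MIC per isolate.

The primary outcome will be the number of isolates with a levofloxacin MIC above 1 mg/L divided by the number tested, with resistant isolates counted whatever their norfloxacin zone.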